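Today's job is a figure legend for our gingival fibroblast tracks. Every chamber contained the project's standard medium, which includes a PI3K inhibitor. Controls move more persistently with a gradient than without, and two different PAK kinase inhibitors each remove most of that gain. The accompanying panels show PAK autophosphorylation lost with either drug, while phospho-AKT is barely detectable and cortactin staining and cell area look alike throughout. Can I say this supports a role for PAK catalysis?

PI3K was already blocked in every chamber, and the controls still responded. I would worry if it were free to signal, because inhibited PAK can apparently act as a scaffold that overactivates it, making different drugs agree misleadingly. That varies from lab to lab and needs checking locally, but our phospho-AKT, cortactin and area panels show no excess. I'll therefore compare each drug's gradient response with vehicle as usual, without extra arms. The legend will say that the data support a requirement for PAK catalysis in gradient-induced persistence in this medium.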